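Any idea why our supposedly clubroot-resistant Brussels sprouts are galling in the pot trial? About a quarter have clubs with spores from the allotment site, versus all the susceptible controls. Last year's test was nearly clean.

My best bet is that the allotment population includes a pathotype that overcomes the resistance, especially if resistant brassicas have been grown there. Resistance is pathotype specific, and a virulent minority can gall just some plants.

1. Resistance breaking usually gives large clubs. If confirmed, lime to about pH 7.2, improve drainage and lengthen the rotation. Other resistant cultivars may share the same resistance, so test before switching.
2. Heavier disease pressure can cause small galls, particularly with more spores or warmer, wetter, more acidic compost than last year. Standardise at about a million spores per gram, pH 6 to 6.5 and 20 to 23°C.
3. Off-types or mixed seed would give a few fully susceptible plants. Suspect this if the lot changed, and replace it.

To separate these, inoculate old and fresh seed lots with spores from the resistant plants' clubs and, separately, the original allotment inoculum at the same dose. Use about 25 plants per combination, include susceptible controls and score at six weeks. Much heavier galling from the club spores indicates resistance breaking, galling in only one lot implicates the seed, and clean sprouts alongside galled controls suggest excessive pressure.

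Freeze spare clubs at minus 20°C now, and autoclave waste compost. If results remain unclear, send clubs for pathotyping, with last year's inoculum if you have it.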